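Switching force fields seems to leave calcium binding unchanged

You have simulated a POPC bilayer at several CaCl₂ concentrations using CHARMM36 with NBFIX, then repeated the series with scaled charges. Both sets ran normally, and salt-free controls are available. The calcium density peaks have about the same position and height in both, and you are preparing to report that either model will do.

Reporting agreement would treat every ion at headgroup depth as bound. Water penetrates this region, and NBFIX suppresses lipid contact without necessarily expelling the ions. On phosphatidylcholine it can bind far less calcium despite a similar peak. Measure the contacts themselves.

1. Select all phosphate and ester carbonyl oxygens. For membranes with phosphatidylserine (PS), add the carboxylate oxygens.
2. Take the first minimum of each model's calcium–oxygen radial distribution function, about 0.325 nm, as the cutoff. Verify that small adjustments barely alter the count.
3. For each frame, count ions whose shortest periodic distance to the selection is below the cutoff. Count an ion once, however many lipids it touches.
4. Average over time and divide by the lipid total for both leaflets.
5. Obtain bulk concentration from 55.5 M × (ions/waters) in the slab farthest from the membrane. Stronger binding leaves less calcium there.
6. Plot bound ions per lipid against that concentration, one point per run, with an experimental isotherm if you have one.
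7. Compute S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is measured from the membrane normal. Subtract the salt-free values and compare with NMR at equal bulk concentration. Too small a response, typical of NBFIX, points to underbinding. This check is unreliable for PS.
8. Look for repeated binding and unbinding. A flat count can simply mean that ions are stuck, especially in models with neither correction.

This advice is best supported for calcium on phosphatidylcholine in CHARMM-based models, and sodium differs little between them. With PS, NBFIX may bind as strongly as charge scaling or more so, so compare counts and contact durations on your own membrane. Retain the profiles for questions about total accumulation or the diffuse layer.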